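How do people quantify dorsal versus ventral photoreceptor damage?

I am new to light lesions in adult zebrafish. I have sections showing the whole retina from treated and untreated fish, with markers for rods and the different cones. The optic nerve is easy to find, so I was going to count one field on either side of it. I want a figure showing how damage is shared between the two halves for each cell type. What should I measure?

Bright, diffuse illumination leaves different footprints in different photoreceptors. Rods and red/green cones are lost in a slim horizontal belt, whereas UV and blue cone loss can spread much wider. Since the nerve is ventral of center, a field just dorsal to it can catch a belt that mostly belongs to the ventral half. Small fields also miss how far lesions reach.

Instead, measure the full curved length, L, beginning at the ventral edge, and set M = L/2. For each cell type, record the distances a and b where damage begins and ends. UV cone borders are sharp, but rods need a consistent rule, such as losing at least half the rhodopsin signal found there in untreated fish. Then plot these values, paired by fish:

Ventral percentage = 100 × max(0, min(b, M) − a)/M

Dorsal percentage = 100 × max(0, b − max(a, M))/M

These describe extent. For severity, add counts at set distances from M. The pattern I described is based on pigmented fish shortly after brief, intense, UV-containing light, so check it against your own maps.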